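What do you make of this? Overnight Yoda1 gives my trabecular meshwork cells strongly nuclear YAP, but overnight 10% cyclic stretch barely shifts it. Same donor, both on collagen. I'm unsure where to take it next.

My first suspicion is that the comparison differs in timing or substrate. Stretch often drives YAP into the nucleus within hours, then fades as cells realign and adapt, so an overnight endpoint can miss it. And if the Yoda1 cells were on glass or plastic while the stretched ones were on silicone, collagen doesn't make those equivalent.

I'd put everything on the same membranes at matched, subconfluent density and in the same low-serum medium. Compare static, stretch, DMSO and Yoda1 at 30 minutes, 2 hours, 6 hours and overnight, scoring nuclear to cytoplasmic YAP alongside CTGF and CYR61 mRNA. An early peak means you missed the window. If static cells are already mostly nuclear, you have little headroom and need a softer surface or somewhat denser culture. If Yoda1 fails on silicone too, look to the substrate.

If only stretch stays flat, check that the strain reaches the cells. Collagen adsorbs poorly to untreated silicone, so use plasma treatment or covalent coupling, and measure cell deformation directly. With uniaxial stretch, realignment roughly perpendicular to the axis is a handy sign that they felt it. Image a consistent region, because strain varies near the edges.

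The difference could also be real, since Yoda1 isn't a substitute for stretch, and long exposures may act outside PIEZO1. Titrate about 0.5 to 5 µM with and without PIEZO1 siRNA, confirming that knockdown blunts the calcium response. Slow Yoda1 effects often disappear along with that response, but not always, so check overnight YAP itself. If the YAP shift disappears, PIEZO1 can drive it and your stretch regimen may not engage it enough, so vary amplitude and frequency. If it persists, leftover channel could be responsible, so you'd need validated null clones, probably from an immortalised line, before calling it off-target. Repeat the informative conditions in two more donors before building on either result.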